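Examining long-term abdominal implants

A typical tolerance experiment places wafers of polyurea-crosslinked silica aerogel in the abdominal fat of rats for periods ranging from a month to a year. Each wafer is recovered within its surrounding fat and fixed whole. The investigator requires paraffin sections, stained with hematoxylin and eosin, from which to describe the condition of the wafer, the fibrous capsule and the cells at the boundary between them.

Such specimens should be mounted on egg albumin-coated glass, on which the aerogel can remain through staining and coverslipping. Although the wafer tolerates paraffin processing and sectioning, it is easily shed from poly-L-lysine, silane and Superfrost slides early in the staining sequence. The resulting void mimics a cyst or resorption, and the loss of attached cells may understate the host response.

Document the wafer's dimensions and condition at recovery. Cut at 5 µm, allowing extra sections for uneven slices. As the evidence on coatings is sparse, verify retention with a pilot section and an unimplanted control, inspecting each before dewaxing and once coverslipped. Absence at the outset suggests a cutting or transfer fault. Later disappearance indicates poor adhesion.

The reader of the slides should know which coating was used and should compare striations, dark patches and stain uptake with the control. Tissue contact does not prove growth into the pores, which are too small for light microscopy. Where voids occur and recutting is impossible, evaluate the surrounding tissue and record the implant area and damaged boundary as not assessable.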